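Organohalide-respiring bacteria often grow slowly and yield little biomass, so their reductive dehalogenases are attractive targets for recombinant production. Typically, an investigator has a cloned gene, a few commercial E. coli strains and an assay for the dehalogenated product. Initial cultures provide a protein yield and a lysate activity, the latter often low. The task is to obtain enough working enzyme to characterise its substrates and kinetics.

Among stock strains, start with DH5α and a trc promoter. The customary pairing of T7 and BL21(DE3) favours protein quantity, whereas these enzymes also need correct folding, cobalamin and two [4Fe-4S] clusters. DH5α can provide much more activity while relying only on its own B12 transport.

For about twice the loading and activity, introduce btuCEDFB on pRSFDuet. This high-copy vector can be beneficial without T7 polymerase, so its promoters should not determine the host.

Aerobic cultures in rich medium receive 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0 they are chilled, purged with nitrogen, given iron and cysteine, and induced overnight with 1 mM IPTG at 15 °C. All subsequent work is anoxic.

Because these recommendations rest on very few enzymes, validate them with a known one. Compare hosts carrying the same plasmids, and the helper against its empty vector, by product per amount of cells. Measure cobalt per molecule for each new enzyme, as loading varies widely. Where available, strains engineered for iron-sulfur assembly deserve the first attempt.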